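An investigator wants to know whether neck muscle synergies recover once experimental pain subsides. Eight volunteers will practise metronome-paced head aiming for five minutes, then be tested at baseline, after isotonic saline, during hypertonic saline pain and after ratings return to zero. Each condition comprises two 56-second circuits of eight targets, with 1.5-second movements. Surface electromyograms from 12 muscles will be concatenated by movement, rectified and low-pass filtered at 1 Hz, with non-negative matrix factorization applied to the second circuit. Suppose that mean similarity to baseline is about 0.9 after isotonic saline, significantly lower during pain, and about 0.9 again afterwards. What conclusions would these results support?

The first consideration is whether one 56-second circuit gives stable enough synergies, since heavy smoothing leaves relatively few independent observations. The isotonic condition provides a direct check. It uses the same amount of data and the same processing, so its similarity of about 0.9 already includes estimation error, ordinary repetition differences and any effect of injection. The post-pain value shows that agreement again. If short recordings alone were producing the differences, these comparisons would be just as poor as the one during pain.

Practice and pacing limit changes due to learning or speed. Steady fatigue or electrode drift would also tend to carry the final recording further from baseline, whereas it moved back.

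The results support the conclusion that experimental neck pain temporarily alters the muscle synergies extracted during head aiming, and that they recover once pain subsides. On average, and at the resolution of this measure, the recovered pattern is as close to baseline as the pattern after a control injection.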